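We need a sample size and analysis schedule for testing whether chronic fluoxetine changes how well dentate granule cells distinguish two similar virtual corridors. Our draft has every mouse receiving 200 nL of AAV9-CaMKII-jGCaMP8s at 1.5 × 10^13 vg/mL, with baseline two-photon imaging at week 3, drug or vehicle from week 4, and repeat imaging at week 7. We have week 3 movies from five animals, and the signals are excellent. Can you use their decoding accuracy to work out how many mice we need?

I would fix the indicator before calculating anything. At that dose, jGCaMP8s in granule cells can cause generalized and sometimes fatal seizures. They are most likely at weeks 6–8, exactly when you measure your outcome. A vehicle group does not solve this, since you could be comparing drug with vehicle in epileptic animals. Your early movies cannot predict the variance or the losses at week 7.

1. Replace jGCaMP8s with GCaMP6f. This matters most, because similarly delivered GCaMP6f hardly ever causes seizures. Some small events will go undetected, which is an acceptable price. GCaMP6s shares the hazard, and another promoter offers no assurance.
2. Carry a range of dilutions through the entire schedule, windows included, and settle on the least virus that supports decoding. If only a slow sensor will do, this step is mandatory.
3. Monitor that pilot and GFP controls with weekly EEG, EMG and video sessions lasting 24–48 hours. Measure 19–23 Hz power over 5-second windows, moving 2 seconds at a time. Mark values 2–3 standard deviations or more above baseline and verify them visually. Begin soon after surgery, since implants may bring the onset forward.
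4. Look through the field-averaged fluorescence for massive events that creep up, rise abruptly, stay high and then fall. This supplements EEG but samples too little time to replace it. Ask your veterinary staff to help watch the five mice already injected.
5. State how many animals seize in each arm and analyze them on their own. Keep the arms matched for time since injection, and add matched untrained mice if you intend to attribute any change to learning.
6. Calculate sample size from the between-mouse variation in decoding change, week 3 to week 7, at the dose you select.

This advice rests on limited evidence, and GCaMP6f has not been proven harmless, so your own EEG should confirm the choice.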